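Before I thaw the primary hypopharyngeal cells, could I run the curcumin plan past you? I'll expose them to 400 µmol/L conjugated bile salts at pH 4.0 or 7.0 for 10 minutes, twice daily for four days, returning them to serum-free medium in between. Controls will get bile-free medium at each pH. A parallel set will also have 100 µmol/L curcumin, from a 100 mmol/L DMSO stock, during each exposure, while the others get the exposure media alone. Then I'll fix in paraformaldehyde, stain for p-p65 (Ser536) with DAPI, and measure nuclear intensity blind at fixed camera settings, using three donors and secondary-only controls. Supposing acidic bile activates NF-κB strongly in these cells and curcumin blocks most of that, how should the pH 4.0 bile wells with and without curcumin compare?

Let's look at what differs between our two sets of acidic bile wells. One gets curcumin, and with it DMSO. Diluting 100 mmol/L to 100 µmol/L gives 0.1% solvent, present for eight ten-minute pulses. To mislead us, that would have to suppress or enhance a strong NF-κB response substantially, and such effects generally need much higher concentrations. Matching the DMSO in the other wells is easy and tidy, but its absence is unlikely to change this comparison.

Next, does the curcumin reach the cells? It degrades quickly around neutral to alkaline pH, but is much more stable at pH 4.0. Its water solubility is poor, so the dissolved dose may be below the nominal one. Still, it partitions rapidly into membranes, and we are supposing that it does block activation. Diluting it just before each exposure is sensible.

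Then we have the readout. Curcumin fluoresces green, so any residue could add to a green secondary antibody's signal and hide some inhibition. To erase the difference, it would have to remain in nuclei at a brightness rivalling strong p-p65 staining. After brief exposures, return to medium, fixation, permeabilisation and repeated washes, we would expect little of this mostly membrane-associated compound to be left there. A secondary-only well from the curcumin set would show any remainder.

So we should see bright nuclear p-p65 in the pH 4.0 bile wells without curcumin, and markedly weaker nuclear staining in those with it. Since the block is mostly but not wholly complete, the curcumin wells should lie near, and probably a little above, the bile-free pH 4.0 controls. Absolute intensities may differ among the three donors, but the direction should hold within each. We can go ahead and thaw the cells.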